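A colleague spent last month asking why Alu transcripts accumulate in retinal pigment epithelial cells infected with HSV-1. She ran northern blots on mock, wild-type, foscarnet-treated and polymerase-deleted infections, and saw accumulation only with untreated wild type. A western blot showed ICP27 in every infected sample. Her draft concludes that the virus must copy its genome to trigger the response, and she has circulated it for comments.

The conclusion is premature. ICP27 protein can look normal while total viral RNA falls steeply for lack of templates, and that shortfall could explain the blank lanes. She should add ICP4-null virus, which stalls before replication while making plentiful immediate-early RNA. She should also sequence each condition, adding spike-ins to equal RNA amounts before ribosomal depletion and dividing viral counts by spike-in counts. If qPCR verifies that the mutant's genomes do not multiply, and two assays show Alu accumulation, that single infection outweighs both polymerase blocks: genome copying is not strictly required.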